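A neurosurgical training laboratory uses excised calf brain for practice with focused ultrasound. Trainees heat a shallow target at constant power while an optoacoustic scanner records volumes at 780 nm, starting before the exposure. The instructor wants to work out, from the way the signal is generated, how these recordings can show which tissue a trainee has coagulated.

Signal follows S ∝ ΓμΦ, the product of Grüneisen parameter, absorption and fluence. With unchanged optics, steady heating raises Γ toward a plateau, giving a fractional gain near A(1 − exp(−t/τ)). Coagulation adds scattering, probably lowering Φ centrally. Once that loss outpaces warming, S falls, so the core can gain less than its surroundings and brightness misleads.

Therefore, fit this curve to averages from ellipsoidal shells around the focus, during sonication only. Mark shells whose clear rise is interrupted, starting with R² < 0.95. Reports vary, so verify the reversal against calf brain sections.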